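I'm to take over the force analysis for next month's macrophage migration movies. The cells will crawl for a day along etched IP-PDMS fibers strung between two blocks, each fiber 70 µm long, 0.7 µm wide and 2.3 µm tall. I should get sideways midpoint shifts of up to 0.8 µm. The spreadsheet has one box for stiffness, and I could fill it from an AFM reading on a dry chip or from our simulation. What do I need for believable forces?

Neither number belongs in that box. Fibers like ours measure about sixfold softer immersed than dry, yet remain roughly three to eight times stiffer than models say. I need AFM curves in medium, with matching fibers mounted so the probe pushes sideways, as the macrophages will. Dividing the slope on rigid substrate by the midspan slope gives me S, and k = k_c/[(S − 1)cos²θ], for cantilever stiffness k_c and tilt θ. A warm day in medium will barely move that value. I'll enter the wet k and multiply each shift by it.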